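A cloning strain is supposed to hand back faithful copies of a plasmid. According to my reading, one given a complete phage-defence operon may instead yield only inactive versions. Possibly the intact system hurts the host, leaving the damaged copies to form colonies.

Kanamycin is likewise supposed to keep a plasmid in Rhodopseudomonas. With some constructs, though, the culture grows while most cells apparently lack it, perhaps because killing is incomplete. In neither case does passing selection establish the genotype.

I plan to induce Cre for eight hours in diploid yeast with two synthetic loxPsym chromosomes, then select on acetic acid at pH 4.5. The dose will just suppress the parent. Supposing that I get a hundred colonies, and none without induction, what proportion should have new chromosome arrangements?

My plates would also show only the winners of a contest in which the intended state is expensive, and such contests favour cells that never pay. Yeast with mutated Cre would resemble the broken operons, and yeast that never express it would resemble the plasmid-free bacteria. So I suspect that “nearly all” is too high. Haploids selected on ethanol can be mostly unrearranged, with their tolerance unexplained, but that evidence is thin, and a diploid is better cushioned against deletions. I can't borrow a percentage.

Nor can I get one from the uninduced plate, which tests only whether growth needs the treatment. I'll integrate a marker that stays on after Cre inverts it, and select for it on the acid plates. PCR across loxPsym sites in random colonies will give a positive fraction p. Sequencing some negatives will give their rearranged fraction q, and my estimate will be p + (1 − p)q.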